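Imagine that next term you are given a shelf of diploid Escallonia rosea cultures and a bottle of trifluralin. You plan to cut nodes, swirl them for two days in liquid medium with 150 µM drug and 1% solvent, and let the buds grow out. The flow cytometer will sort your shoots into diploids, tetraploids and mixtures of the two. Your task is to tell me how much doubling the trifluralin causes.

Most of you would count the polyploids and stop. But leave the trifluralin out, and E. rosea can still give you a few tetraploids and mixoploids. Count those as successes and you overrate your drug. So your most valuable jars are the ones with solvent alone.

Begin with one stock, and let chance decide which node goes where. Use several jars for each group, and match the solvent, the shaking and the time. Many nodes may die, so cut enough to finish with about sixty controls. If you can, make it a series of 0, 50, 150 and 250 µM. Should the response be flat from 50 upward, only the zero can show you that the drug did anything.

Next, measure one shoot from each survivor. Take the treated tetraploid fraction, subtract the control fraction, and put a confidence interval around the answer. Do the mixoploids as a separate sum. Sixty controls that are all diploid mean a background probably below five percent, so a much larger yield would hardly need correcting.

Now, why should a shoot be polyploid without the drug? Perhaps shaking and solvent stress the tissue, but that explanation is untested. Perhaps the stock already holds polyploid cells, or perhaps they arise in ordinary regrowth. The matter is unsettled, and finding polyploids in your controls won't choose among those ideas. Within Escallonia, the effect is known from just one E. rosea accession after liquid treatment, so you have no standard rate to look up either.

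Does the cause change your procedure? It doesn't. Your controls share the stock, the handling and the regrowth, so they account for all three.

Give trifluralin the credit for a clear excess over those controls, or for a clear increase with dose. If you see neither, tell me which polyploids you recovered and record the drug's share as unresolved.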